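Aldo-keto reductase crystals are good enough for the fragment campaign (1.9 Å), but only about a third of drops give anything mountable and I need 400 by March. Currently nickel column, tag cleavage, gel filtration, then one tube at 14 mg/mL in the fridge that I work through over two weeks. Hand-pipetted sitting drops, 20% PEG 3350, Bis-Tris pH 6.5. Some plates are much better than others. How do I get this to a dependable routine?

My best bet is that the protein is ageing in the fridge, so freeze it fresh and use seeding to make nucleation dependable. Check whether your good plates were set in the first few days after a prep. If they follow PEG batches instead, suspect the stock.

1. Flash freeze 30 to 50 µL aliquots straight after gel filtration and concentration, with 0.5 mM TCEP. Thaw and spin one per session. Test one first, and add 5 to 10% glycerol if it suffers.
2. If your crystals contain NADP+, add a consistent 1 to 2 mM, since copurified cofactor varies between preps.
3. Make one batch of reservoir for the campaign, check its pH and freeze it in portions, because PEG solutions acidify with age.
4. Crush a few good crystals in 50 µL of reservoir. Test tenfold seed dilutions against 14 to 20% PEG, choose the combination giving a few single crystals per drop, and freeze seed aliquots.
5. Seal plates promptly and keep them at a constant temperature. Borrow a robot if possible, or use a repeating pipette.

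Confirm diffraction and DMSO tolerance on three pilot plates before scaling up. At 70% success, 400 crystals plus a quarter spare takes about eight 96-well plates. If seeding disappoints, your present rate gets there with sixteen, set in weekly batches from fresh protein.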